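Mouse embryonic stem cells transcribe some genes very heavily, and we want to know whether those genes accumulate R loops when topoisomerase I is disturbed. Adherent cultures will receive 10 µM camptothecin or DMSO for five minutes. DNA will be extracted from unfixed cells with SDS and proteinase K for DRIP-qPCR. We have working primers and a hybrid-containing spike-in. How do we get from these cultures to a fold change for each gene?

Begin with what DRIP counts, which is the hybrids that survive extraction. As a simple model, percent input is proportional to H × S × E, where H is hybrid abundance at lysis, S is the fraction surviving extraction, and E is immunoprecipitation efficiency. Dividing by the spike-in removes E and leaves this relation:

Measured fold change = (H treated / H vehicle) × (S treated / S vehicle).

The answer is right only if survival is equal. Camptothecin, however, holds Top1 on cut DNA close to the induced hybrids. SDS denatures the enzyme, making each cut a permanent nick that probably lets nearby hybrids unwind. Vehicle cells have few such nicks. Immediate lysis therefore pushes the survival ratio below one, sometimes enough to conceal the whole increase. Neither the spike-in nor an RNase H control detects this.

To bring that ratio toward one, the cuts must close while Top1 still works. Camptothecin binds reversibly, so the procedure follows.

1. At five minutes, aspirate the drug and rinse with warm PBS.
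2. Incubate every dish, including vehicle, in drug-free medium for 15 minutes at 37°C.
3. Aspirate, add SDS/proteinase K buffer at room temperature, and scrape.
4. Extract and fragment the DNA, add the spike-in, reserve input, and immunoprecipitate.
5. Divide each locus's percent input by the spike-in's, then divide treated by vehicle. Report both pulse and recovery times.

The mechanism is inferred, and the timing rests on selected loci in human cancer lines. In stem cells, compare immediate lysis with recovery, expecting larger gains after recovery. Check resealing in parallel dishes by lysing in 1% SDS without proteinase K, sonicating, and precipitating on ice with 0.1 volume of 2.5 M KCl. Quantify your loci in the washed, deproteinized pellet, and choose the shortest recovery that brings them near baseline.

Finally, H itself can drift during recovery. To confirm that a gain existed at five minutes, crosslink then and perform R-ChIP with catalytically inactive RNase H1.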